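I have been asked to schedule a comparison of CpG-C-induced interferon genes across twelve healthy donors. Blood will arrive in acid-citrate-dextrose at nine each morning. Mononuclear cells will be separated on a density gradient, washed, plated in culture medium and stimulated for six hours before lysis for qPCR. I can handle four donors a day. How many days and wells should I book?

The schedule depends on getting the expected response, and borrowed expectations can fail when a ligand enters different surroundings. Citrated blood, an oligonucleotide and six hours sound like such a case. CpG-C in whole blood can give mostly IL-1/NF-κB genes and little interferon, unlike the small molecules R837 and R848. Reports conflict, so anyone stimulating whole blood should check.

That problem requires the stimulation to happen in blood, however. Mine happens in washed mononuclear cells, the very preparation in which CpG-C is known to induce interferon.

I will therefore book three days, with duplicate stimulated and unstimulated wells for each donor, making 48 wells. Cells plated by eleven can be lysed at five. I will read IFIT1, ISG15, MX1 and RSAD2 against each donor's own baseline as usual.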